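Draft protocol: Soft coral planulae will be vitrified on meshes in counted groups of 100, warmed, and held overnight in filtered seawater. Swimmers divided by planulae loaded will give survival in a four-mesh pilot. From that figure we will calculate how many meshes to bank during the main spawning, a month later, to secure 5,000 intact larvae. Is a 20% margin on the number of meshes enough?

Comments: The margin allows for scatter, but the calculation rests on each recovered body representing a different, complete individual. Any process that breaks individuals into lifelike parts inflates that estimate consistently, and a plan built on it falls short.

In stony corals, vitrified larvae can apparently crack into pieces with normal shape and swimming, and counts may overstate whole-larva equivalents two- to threefold. The evidence is limited, and your soft coral may behave differently. If it behaves similarly, though, 20% won't cover the gap, and you would discover the shortage after spawning had ended.

Use the pilot to test whether swimmers really are whole larvae, and fix the mesh number afterwards.

1. Keep untreated and cryoprotectant-only planulae from the same batch, at the same age.
2. Film at 24 hours, and count only bodies that resemble controls and swim directionally.
3. Photograph an unbiased sample of about 100 per group with a micrometer, and compare volume histograms and medians, even if the swimmers number fewer than you loaded.
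4. If volumes match, calculate as drafted. If the vitrified swimmers are much smaller, treat the percentage as an upper bound on survival and the calculated mesh number as a minimum, and bank substantially more.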